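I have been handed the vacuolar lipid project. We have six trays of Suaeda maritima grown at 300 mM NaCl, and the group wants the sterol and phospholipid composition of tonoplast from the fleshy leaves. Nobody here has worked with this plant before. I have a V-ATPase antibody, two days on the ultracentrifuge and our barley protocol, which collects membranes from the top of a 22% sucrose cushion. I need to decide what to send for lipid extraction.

That cushion only holds vesicles lighter than about 1.09 g/mL, and I don't know the density of mine. In shoots of another succulent halophyte, Salicornia bigelovii, tonoplast bands near 1.11–1.13 g/mL, or 26–31% sucrose. If Suaeda is similar, I would discard most of it and analyze a possibly unrepresentative remainder. That range is an estimate from one species, so I must find the peak myself before choosing a cut.

1. I will measure leaf sap osmolality and match the grinding buffer with sucrose. EDTA and magnesium must stay constant between preparations, since attached ribosomes make endoplasmic reticulum denser.
2. I will load microsomes on a continuous 20–45% (w/w) sucrose gradient and spin at 100,000 × g for about 14 hours at 4°C.
3. I will take twelve equal fractions and read their percent sucrose, w, on the refractometer. Density at 20°C is about 0.998 + 0.0038w + 0.000017w² g/mL.
4. I will blot them all for V-ATPase, plasma membrane H⁺-ATPase and thylakoid PsbA. I also need endoplasmic reticulum and mitochondrial markers, because a deeper cut could bring their lipids along.
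5. I will calculate each fraction's share of total V-ATPase as well as its signal per milligram. A light fraction could look very clean and hold almost nothing.
6. I will pool the peak. For later batches, I can pour one step just lighter and another just denser than it, then harvest between them.

If I lose the overnight slot, I can try 23% over 33% sucrose at 100,000 × g for three hours. That is an untested guess, so I would assay the upper band and pellet alongside the interface.

Should anyone want leftovers for transport work, those must see no carbonate or urea, and should show bafilomycin-sensitive fluorescence quenching that ammonium reverses.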